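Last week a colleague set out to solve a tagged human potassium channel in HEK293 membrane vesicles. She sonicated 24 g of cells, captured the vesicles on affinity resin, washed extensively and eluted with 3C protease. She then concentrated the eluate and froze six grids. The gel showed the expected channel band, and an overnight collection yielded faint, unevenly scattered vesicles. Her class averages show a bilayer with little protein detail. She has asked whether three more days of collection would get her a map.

Vesicles taken straight from affinity resin can yield signal-to-noise so low that processing goes nowhere, even when the washing was thorough. Leftover protease, other proteins and small fragments probably contribute a haze without being visible as particles. More movies would contain the same haze, and her concentrator retained everything over its cutoff.

Before booking more time, she should remake the sample with a size-exclusion step. The vesicles will simply appear in the void, and that is the purpose, because anything able to enter the beads is left behind. This can make them much clearer and better dispersed.

1. Sonicate 20–25 g of cells in 50 mM HEPES pH 7.4 with 300 mM KCl, keeping everything at 4 °C.
2. Centrifuge at 12,000g for 15 minutes, filter at 0.8 µm, and keep what flows through 10 ml of Q-Sepharose.
3. Bind to affinity resin with 0.5 mM fluorinated fos-choline-8, which is below its critical micelle concentration. Wash well, release with protease and save an aliquot.
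4. Reduce the rest to 0.5 ml in a 100 kDa regenerated-cellulose unit, and clarify at 10,000g for 2 minutes.
5. Run it on a Superose 6 Increase 10/300 equilibrated with elution buffer, pooling the void at about 8.5–9 ml. Examine later fractions if the yield is low.
6. Concentrate to around 30 µl in a 0.5 ml, 100 kDa unit, hold on ice and proceed immediately.
7. Glow-discharge R1.2/1.3 holey carbon grids for 30 seconds at 15 mA, trying them with and without ultrathin carbon.
8. Add 2.5 µl at 4 °C and 100% humidity, wait 5 seconds, blot for 2–5 seconds and plunge into liquid ethane.

These settings are starting values, and the case for the column rests on limited, qualitative evidence. She should freeze the saved aliquot too, and judge contrast, dispersal and class averages at equivalent vesicle concentration and ice thickness. The chromatogram cannot settle the matter, because vesicles scatter light and look disproportionately abundant.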